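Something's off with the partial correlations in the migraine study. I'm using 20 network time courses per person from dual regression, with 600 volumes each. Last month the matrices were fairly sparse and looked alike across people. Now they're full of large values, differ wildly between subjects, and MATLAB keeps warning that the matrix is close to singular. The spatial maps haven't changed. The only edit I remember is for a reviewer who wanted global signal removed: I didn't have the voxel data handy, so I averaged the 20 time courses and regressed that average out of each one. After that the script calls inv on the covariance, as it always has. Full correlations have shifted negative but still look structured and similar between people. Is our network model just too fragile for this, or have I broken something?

The edit broke it, and your network model is probably fine. Regressing the average of the 20 time courses out of each one makes the residuals sum to zero at every time point. Any one is then exactly predictable from the other 19, so the covariance has rank 19 and no inverse. What inv returns is dominated by rounding error. The same constraint pushes the full correlations negative, but they need no inversion, so they still look structured.

Here is what I'd do:

1. Confirm it in one subject. With X as the 600 by 20 matrix, rank(X) should fall from 20 to 19 after the edit, and svd(X) should show one singular value that is essentially zero. If the rank is already low beforehand, look for a duplicated or empty column.

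2. Remove that step and check that last month's matrices come back. Regenerate any statistics made since the edit, including those on full correlations.

3. For the reviewer, extract the real global signal from each subject's preprocessed data, for example with fslmeants and a brain mask. Regress it, with an intercept, out of the 20 original time courses. This is equivalent to removing it voxelwise before the first stage of dual regression, and a colleague with the images need only send you 600 numbers per person.

4. Check cond(cov(X)) afterwards, because the global signal can be close to a combination of the networks. If it rises sharply, use modest ridge regularisation, such as ridgep at 0.1 in FSLNets, both with and without global regression.

Don't just silence the warning with pinv or ridge on the current data. You would get tidier numbers, but the network average still isn't the global signal the reviewer requested.

If the images are unobtainable, keep the original analysis and explain that partial correlation already removes much of the signal shared across networks. Showing that the migraine result survives adjustment for head motion would strengthen that reply.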